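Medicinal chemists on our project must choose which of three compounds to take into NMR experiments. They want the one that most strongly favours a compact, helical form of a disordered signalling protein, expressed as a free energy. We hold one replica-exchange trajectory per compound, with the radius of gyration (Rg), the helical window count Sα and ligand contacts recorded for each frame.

The usual ranking compares each trajectory's bound and unbound frames, but this gives every compound its own, possibly distorted, baseline. Contact sorting divides one finite sample:

P(all) = fP(bound) + (1 − f)P(unbound),

where f is the bound fraction. If binding retains compact conformations and the remainder equilibrates incompletely, P(unbound) departs from the ligand-free (apo) distribution. This mechanism is only proposed, but the following identity always holds:

Rg(bound) − Rg(unbound) = [Rg(bound) − Rg(apo)] − [Rg(unbound) − Rg(apo)].

The last bracket can reach about 1 Å despite apparent convergence, supplying all the apparent compaction. Measure it with an apo run matched in force field, box, ladder and length.

Even the corrected mean cannot rank the compounds, since compact helical states can grow without changing it. Instead, let p be the fraction of frames within the compact Rg basin and above an Sα threshold just beyond the main apo minimum. The state's free energy is −RT ln[p/(1 − p)], so

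ΔΔG = −RT ln{p_bound(1 − p_apo)/[p_apo(1 − p_bound)]}.

Choose the most negative value, provided its lead exceeds blocking errors and survives varying both thresholds. The ranking remains a prediction for experiment to test.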